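At first glance, I'd credit a perfused treatment whenever membrane bulges on antibiotic-treated bacteria outlast those on still pads. But flow alone prolongs their lives, probably in part by pulling some off, after which they stop growing towards rupture.

Likewise, enzyme held on mineral particles by a peptide survives ordinary washes, yet escapes into a releasing solution if only lightly crosslinked, which can resemble inactivation. In both, something comes loose and the readout hides it.

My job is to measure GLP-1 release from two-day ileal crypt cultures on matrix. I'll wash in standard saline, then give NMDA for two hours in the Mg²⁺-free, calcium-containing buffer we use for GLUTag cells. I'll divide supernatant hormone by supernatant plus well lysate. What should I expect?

Again, an attached object meets a new liquid unobserved, and may let go. My crypts correspond to the enzyme, and the stimulation buffer to the releasing solution. Lost crypts shrink the lysate, so I expect inflated percentages, which I might credit to NMDA.

Established crypts can detach rapidly without Mg²⁺, despite calcium and unlike GLUTag cells, probably because integrins need it. The evidence is limited, and no safe minimum is known. I'll keep 1.2 mM in washes and stimulations, and pilot 0.6, 0.3 and 0.1 mM with before-and-after counts of the same fields. I'll use less only if attachment and secretion controls hold up.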